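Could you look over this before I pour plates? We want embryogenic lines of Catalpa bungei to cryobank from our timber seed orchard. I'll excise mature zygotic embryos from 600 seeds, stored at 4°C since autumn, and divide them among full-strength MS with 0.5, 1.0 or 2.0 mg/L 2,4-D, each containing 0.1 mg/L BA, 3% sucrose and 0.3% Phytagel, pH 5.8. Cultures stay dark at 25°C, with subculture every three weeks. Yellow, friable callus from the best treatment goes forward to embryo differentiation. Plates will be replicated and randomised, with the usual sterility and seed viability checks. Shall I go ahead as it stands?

I would not go ahead as it stands, because you risk having no living callus to select. Does this species actually respond to 2,4-D with little cytokinin? The recipe works for many plants, but that cannot establish it for yours, and varying only the auxin dose leaves you no alternative.

Reasoning stops there, and the rest is known only from limited experimental evidence. Mature Catalpa bungei embryos on these media tend to brown and die after transfer, whether from the auxin or from too little BA. The useful tissue is green and compact, and forms when cytokinin dominates, so your yellow, friable criterion would discard it.

Pour a pilot of MS with 1.0, 1.5 and 2.0 mg/L BA, each with 0.2 mg/L NAA, since your families may differ. At 20 days, choose the medium giving the most green callus with the least browning. Move that callus through cytokinin-rich DKW and back to MS salts, and confirm that it makes embryos before banking.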